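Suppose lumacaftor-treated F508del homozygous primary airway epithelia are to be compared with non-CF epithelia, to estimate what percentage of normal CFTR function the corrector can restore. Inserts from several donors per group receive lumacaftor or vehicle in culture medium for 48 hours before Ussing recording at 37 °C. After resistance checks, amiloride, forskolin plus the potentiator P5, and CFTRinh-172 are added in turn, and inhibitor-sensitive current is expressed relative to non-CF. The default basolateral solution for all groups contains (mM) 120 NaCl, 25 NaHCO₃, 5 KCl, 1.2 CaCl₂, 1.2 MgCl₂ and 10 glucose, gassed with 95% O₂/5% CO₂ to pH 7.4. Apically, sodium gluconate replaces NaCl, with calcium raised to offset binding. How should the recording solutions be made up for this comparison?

Your current begins with basolateral chloride uptake, for which the recipe supplies sodium, potassium and glucose, with suitable bicarbonate buffering. Chloride then leaves through CFTR down the imposed gradient. Some will pass between cells, but taking the inhibitor-sensitive current largely removes that leak and steady junction offsets. You have also covered calcium binding by gluconate.

Lumacaftor is absent during recording, but rescued channels should largely persist through a prompt run. To conduct, though, they must also stay phosphorylated and supplied with ATP. Here it matters that your cells move from phosphate-containing culture medium into baths with no phosphate at all. Airway epithelia have sodium-coupled phosphate uptake, including apical SLC34A2. In your solutions that uptake stops, while any phosphate leaving the cells is diluted into the bath. Bicarbonate replaces phosphate as a buffer, but cannot replace it as a substrate.

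Would any effect cancel because all groups share the solutions? It would only if they all lost the same fraction of current. Rescued F508del has impaired gating and stability, and its few channels directly limit the current. Non-CF epithelia have much more CFTR activity, so their current can be partly limited by basolateral transport instead. Phosphate withdrawal could therefore depress the corrected current disproportionately, making you underestimate rescue. P5 does not guarantee protection, since potentiated channels still require phosphorylation, and neither resistance checks nor vehicle inserts with little surface CFTR would reveal the problem. The size of this bias in your cultures is unmeasured, but it bears directly on the percentage you want, and omitting phosphate gains you nothing.

I would add about 1.2 mM phosphate, for example 1.0 mM Na₂HPO₄ plus 0.2 mM NaH₂PO₄, to both the apical and basolateral solutions for every group, keeping the rest of your recipe. Add the calcium last, after gassing, to avoid precipitation, and confirm pH 7.4 at 37 °C.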